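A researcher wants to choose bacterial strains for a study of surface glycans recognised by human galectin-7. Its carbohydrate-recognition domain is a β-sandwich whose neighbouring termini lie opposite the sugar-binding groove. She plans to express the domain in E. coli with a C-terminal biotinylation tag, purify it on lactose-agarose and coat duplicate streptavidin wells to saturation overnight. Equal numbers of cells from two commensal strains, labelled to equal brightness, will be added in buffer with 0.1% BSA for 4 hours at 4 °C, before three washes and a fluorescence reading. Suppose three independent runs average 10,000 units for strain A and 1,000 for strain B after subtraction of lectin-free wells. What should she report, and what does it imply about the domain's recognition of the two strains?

I'll follow the domain first. Lactose-agarose selects protein with a working sugar site, and streptavidin retains the biotinylated portion. Could tethering then hide that site? The tag lies opposite the groove, so attachment should leave it exposed. Both strains meet the same surface, and obstruction would have to be strongly strain-selective to create a tenfold difference, which seems unlikely.

Next I follow the cells. They start at equal number and brightness, and the cold limits growth and surface remodelling. Each can bind the lectin, stick to the well or leave in the washes. Subtraction accounts for ordinary sticking, but weakly attached cells are lost, so the final fluorescence reflects multivalent attachment that survives washing. That can magnify a modest difference in ligand density, though it is unlikely to reverse the ranking.

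I would report that strain A gives tenfold more background-corrected binding to the immobilised galectin-7 domain than strain B under these conditions. The domain preferentially recognises A, probably because it displays more accessible or better-fitting glycans. This is not a tenfold affinity difference, and B may still bind weakly. I would choose A as the binder and B as the low-binding comparator, using lactose competition to confirm sugar-site dependence.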